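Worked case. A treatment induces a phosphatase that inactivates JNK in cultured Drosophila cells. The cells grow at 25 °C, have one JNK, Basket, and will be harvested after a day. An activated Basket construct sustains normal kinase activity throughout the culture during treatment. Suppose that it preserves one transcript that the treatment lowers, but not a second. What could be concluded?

A weak construct is the obvious objection, but this one sustains normal activity throughout the culture. A subtler question arises whenever one enzyme is used to reverse the inhibition of a family. If relatives share out the work, those still inhibited can leave outputs unrescued. This probably explains why JNK1 alone fails to preserve survivin in dexamethasone-treated pancreatic cancer stem-like cells, where JNK2 also goes quiet.

That explanation needs a second family member, and these fly cells have none. Restoring Basket restores JNK signaling as a whole, so there are no relatives to knock down individually. Take the ordinary reading: place the first transcript downstream of JNK, and favor a separate route from the treatment to the second.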